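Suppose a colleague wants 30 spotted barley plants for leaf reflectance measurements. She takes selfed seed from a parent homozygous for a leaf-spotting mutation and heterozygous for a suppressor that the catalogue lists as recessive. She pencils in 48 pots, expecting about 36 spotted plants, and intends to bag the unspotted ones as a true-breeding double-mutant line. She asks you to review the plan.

Her numbers depend on heterozygotes being spotted, which needs checking in this barley. A normally recessive mutation can suppress lesions with one copy. If hers does, she will get about 12 spotted plants, and two thirds of the unspotted ones won't breed true.

She should first score and genotype a small family beside matched single mutants, making sure those controls develop spots. If only suppressor homozygotes stay clean, 48 plants will do. If heterozygotes also stay clean, she needs about 165, and partial suppression calls for the observed frequencies. She should confirm each double homozygote by PCR before bagging it.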